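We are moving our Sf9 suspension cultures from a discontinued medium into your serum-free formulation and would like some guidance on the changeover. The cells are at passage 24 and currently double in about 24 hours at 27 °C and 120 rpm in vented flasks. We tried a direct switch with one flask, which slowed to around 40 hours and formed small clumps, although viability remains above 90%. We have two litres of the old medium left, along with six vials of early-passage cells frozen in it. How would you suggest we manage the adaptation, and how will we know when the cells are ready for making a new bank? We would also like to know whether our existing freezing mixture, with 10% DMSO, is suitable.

We suggest gradual adaptation over about three to four weeks. Slower growth and small clumps are common after a direct switch, and viability above 90% is encouraging.

1. Keep a small backup culture in the old medium. With 30 mL cultures, two litres is ample, but reserve 500 mL for recovering your frozen cells.
2. Move through 25%, 50%, 75%, 90% and 100% new medium, keeping your temperature and shaking speed.
3. Seed at 1 million cells/mL and split at 3 to 4 million. Advance after one or two passages with viability above 90% and doubling under about 30 hours, and go back a step if growth stalls.
4. If clumps persist, let them settle briefly and passage from the upper suspension.

Keep the directly switched flask going, as it may recover first. Ideally, also adapt one early-passage vial and bank from that.

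The cells are ready after three consecutive passages in new medium with steady doubling near 24 to 30 hours, viability of at least 95% and normal test expression.

Your 10% DMSO is suitable. Make it up in equal parts fresh and conditioned new medium, and freeze mid-log cells at 10 to 20 million/mL, cooling at 1 °C per minute before liquid nitrogen storage. Test-thaw one vial and check for mycoplasma before retiring the old culture.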